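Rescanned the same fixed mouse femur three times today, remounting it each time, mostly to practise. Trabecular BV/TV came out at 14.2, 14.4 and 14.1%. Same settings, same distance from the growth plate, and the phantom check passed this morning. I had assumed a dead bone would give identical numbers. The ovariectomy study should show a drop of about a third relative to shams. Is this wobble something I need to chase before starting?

No, that is good repeatability, and you can start the study. Your readings span 0.3 percentage points, with a coefficient of variation of about 1%. A drop of a third would take BV/TV from about 14.2% to 9.5%, roughly fifteen times that whole span.

The bone hasn't changed, but each remount places it differently on the voxel grid. Mouse trabeculae are only a few voxels thick, so some edge voxels fall on the other side of the threshold each time. Photon noise and a slice or two of difference in locating the growth plate add a little more.

Variation between mice will be much larger, often 15 to 25% of the mean, so base your group sizes on that. Eight to twelve per group is usual for an effect this large. For the study itself, I would keep to a simple routine:

1. Keep the scan settings, reconstruction, threshold and region definition the same for every bone, and continue the phantom checks.
2. Mount each femur in the same orientation and medium, held snugly so it cannot move or dry out.
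3. Mix sham and ovariectomised bones within each session, and draw the regions blind to group.

One scan per bone is enough. Keep today's femur in its storage solution as a reference to rescan after any service, and record the three values for your methods. It is also worth weighing each uterus at collection, since atrophy is the easiest confirmation that the ovariectomy worked.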